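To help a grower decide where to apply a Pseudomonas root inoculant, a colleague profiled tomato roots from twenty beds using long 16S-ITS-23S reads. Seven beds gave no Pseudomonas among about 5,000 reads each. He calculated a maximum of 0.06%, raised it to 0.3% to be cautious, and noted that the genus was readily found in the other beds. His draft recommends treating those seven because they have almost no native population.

The recommendation is premature. This technique can overlook a genus holding a tenth or more of a community despite reporting it elsewhere. The true bound is roughly 3/(reads × relative recovery), and recovery may be almost nil, so fivefold padding is no protection.

He should delete the percentage and measure the same DNA by genus-specific and total bacterial qPCR, with positive controls and extraction blanks. Those values, or that assay's validated limit, should determine treatment. Not every lab sees such losses, and sequencing a defined mix of root isolates would test his setup.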